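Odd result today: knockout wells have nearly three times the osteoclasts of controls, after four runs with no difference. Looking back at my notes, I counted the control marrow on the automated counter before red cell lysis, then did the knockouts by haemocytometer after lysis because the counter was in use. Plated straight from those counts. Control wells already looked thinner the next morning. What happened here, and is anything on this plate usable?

You almost certainly underplated the controls. Before lysis, the automated counter probably included red cells, whereas your knockout count included only nucleated cells. The controls therefore got fewer precursors, which fits their thinner appearance the next morning. Fusion depends steeply on density, so that could easily produce a threefold difference.

The genotype comparison isn't usable, and normalising to cell number won't rescue it because the effect isn't linear. The plate still shows that knockout cells can form osteoclasts, and it's fine for testing stains or imaging settings. Record why you excluded it. Your four earlier runs remain the best evidence.

For the next run:

1. Lyse red cells in all samples together, then count viable cells by one method. If the counter is busy, do everything by haemocytometer.
2. Plate at the density used in your earlier runs. If your protocol includes an M-CSF expansion, recount the precursors before seeding for RANKL.
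3. Check the wells the next morning, and fix a spare well per mouse for a nuclear count to confirm equal seeding.

To confirm the explanation, count one fresh marrow sample both ways, correcting for volume. The ratio will tell you roughly how far short the controls fell. With matched plating, I'd expect the difference to disappear.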